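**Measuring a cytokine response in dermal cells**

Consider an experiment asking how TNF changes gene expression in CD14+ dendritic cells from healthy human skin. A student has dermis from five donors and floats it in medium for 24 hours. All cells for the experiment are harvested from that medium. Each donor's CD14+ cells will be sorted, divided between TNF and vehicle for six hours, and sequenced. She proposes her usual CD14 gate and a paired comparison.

Her design is sound. The question to ask of any such comparison is whether the two arms start with the same kinds of cell.

They may not when one arm comes from digested dermis and the other from migration. Even with autofluorescent cells removed, a digest contains both CD14+CD1c− macrophages and CD14+CD1c+ dendritic-like cells, and essentially only the latter crawl out. That comparison requires sorting CD14+CD1c+ cells on both sides, or the missing macrophages will be read as maturation.

Here every cell has already emigrated, and treatment is assigned afterward from one suspension. Whatever migration selected, it selected equally for both arms. The student can proceed as planned.

1. Harvest and filter the medium, keeping donors separate so that each provides an independent replicate.
2. Stain the cells and select live CD45+HLA-DR+ singlets lacking CD3 and CD19. Remove autofluorescent events and XCR1+ cells.
3. Sort the CD14+ population, placing the boundary with a fluorescence-minus-one control.
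4. Mix each donor's sorted cells well and dispense equal numbers into TNF and vehicle wells.
5. After six hours, check viability and extract RNA. Process both members of a pair in the same batch.
6. Model the counts with terms for donor and treatment, and control the false discovery rate across genes.

The treatment term estimates the effect of TNF on emigrated CD14+ cells. Because these cells have already matured during migration, the conclusion should not be extended to immature cells in the tissue.

Laboratories disagree about how exclusively CD1c+ the emigrants are, so she should stain a spare aliquot before describing them that way. Its result would affect the name she gives the population, but the paired comparison needs no additional sorting gate.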